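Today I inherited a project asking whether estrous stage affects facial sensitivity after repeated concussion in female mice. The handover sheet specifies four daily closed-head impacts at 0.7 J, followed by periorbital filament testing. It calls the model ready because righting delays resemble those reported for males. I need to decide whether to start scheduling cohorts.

I can't call it ready until I know where we're hitting. In males, bregma impacts can produce allodynia while identical impacts about 5 mm forward leave thresholds close to sham, with much the same righting delay. I could mistake a positioning difference for resistance in females. I'll align heads by external landmarks and check with piston ink that contact is over bregma. Because the evidence is sparse and comes from males, I'll first compare shams, bregma hits and our current position, if different, in females at one impact energy.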